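A deadline suited to fast cases turns "not yet" into "never".

Morpholinos make cells skip a chosen piece of RNA. In flat cultures their effect peaks within days, but in mature retinal organoids it can build for weeks, possibly because entry and RNA replacement are slow. An early harvest condemns a useful molecule.

Oestradiol can show no chromosome damage in lymphoblastoid cells after a routine one-day exposure, even at toxic doses. Two days reveal the damage, possibly by letting arrested cells divide with the compound present. The two examples share an error of timing, whatever their mechanisms.

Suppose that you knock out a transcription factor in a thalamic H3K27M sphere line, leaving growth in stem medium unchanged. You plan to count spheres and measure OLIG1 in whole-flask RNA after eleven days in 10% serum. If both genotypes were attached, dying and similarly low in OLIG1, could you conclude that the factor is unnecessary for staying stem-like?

Match the parts before answering.

| Case | Slow event | Premature verdict |
|---|---|---|
| Retina | RNA skipping | The molecule is ineffective |
| Lymphoblastoid cells | Damage becoming visible | The compound is harmless |
| Glioma | Control spheres returning | The factor is unnecessary |

The conclusion would not follow. Controls may recover only after two to three weeks of die-off, so an early resemblance can conceal a large dependence on the gene.

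Continue in serum for at least four to five weeks, putting floating cells back at each feed, and count the spheres that re-emerge. Regrowth in controls alone supports a role for the factor. No control regrowth after a few months leaves the question open.

Time alone won't repair the RNA measurement, and here the parallels offer no warning. Attached controls can shut down the factor and look like knockouts. Harvest at week ten, keeping spheres and adherent cells as separate samples.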